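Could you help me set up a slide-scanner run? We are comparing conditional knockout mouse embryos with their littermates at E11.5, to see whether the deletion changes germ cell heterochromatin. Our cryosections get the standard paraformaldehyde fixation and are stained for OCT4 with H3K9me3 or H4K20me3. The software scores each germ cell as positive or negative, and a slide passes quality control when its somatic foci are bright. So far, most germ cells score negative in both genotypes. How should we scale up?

Change the slide preparation before scanning more. Routine fixation can leave E11.5 germ cells falsely negative with normal somatic foci, so your quality check passes misleading slides and could hide a genotype effect.

1. Post-fix washed sections of both genotypes for 30 minutes at 37 °C, for example in 4% paraformaldehyde. This preserves signal that you cannot rely on antigen retrieval to recover.
2. Measure intensities at constant scanner settings. Controls should retain both marks, with H4K20me3 clearly reduced.
3. Confirm any difference in fresh nuclear spreads from each genotype before reporting it.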